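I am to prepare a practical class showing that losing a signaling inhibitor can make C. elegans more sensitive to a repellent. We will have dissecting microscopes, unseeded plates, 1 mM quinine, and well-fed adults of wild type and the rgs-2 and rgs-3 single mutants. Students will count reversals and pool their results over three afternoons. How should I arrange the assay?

The easy arrangement gives every strain the same wait and one test. That makes me hesitate, because a shared cutoff can make anything that develops its response late seem to have none. The rgs-2; rgs-3 double mutant would suffer in just this way, since it needs about 45 minutes off food to become hypersensitive and would look insensitive at 30.

But the trouble requires a strain that isn't ready by the cutoff, and my only mutants are the two singles. Both are known to be hypersensitive to this very dose by 30 minutes, and that is all the class has to show.

One time point will do. I'll stagger transfers so that each plate, wild type included, is tested at 30 minutes. Students will put buffer or quinine ahead of forward-moving worms and count reversals within four seconds, pooling at least 40 animals per condition.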